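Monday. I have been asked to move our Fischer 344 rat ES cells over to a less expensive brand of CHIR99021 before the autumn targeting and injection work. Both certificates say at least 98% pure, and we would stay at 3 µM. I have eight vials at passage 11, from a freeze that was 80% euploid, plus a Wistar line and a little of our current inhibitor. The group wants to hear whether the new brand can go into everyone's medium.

I will recommend keeping the new brand out of shared medium until I have karyotyped sister cultures grown in each product. A change of source can double aneuploidy, or worse, in about three passages. Matching certificates and a growth curve would not warn me, and changing back would not restore lost chromosomes.

First I need to reserve enough current inhibitor for the working cultures and my control, and reorder if it is tight. The spare vials stay frozen.

I will thaw one vial and divide it between two media, identical apart from the brand. The Wistar line gets the same treatment as a replicate. All cultures will go through at least three passages, about two days each.

A colleague can code the G-banded slides. Twenty metaphases would show only a gross effect, so I will start with 55 per culture, giving about 80% power for a 25-point drop. I will note which chromosomes are lost or gained, since that may vary by line.

For each line I will calculate p_old − p_new from the euploid fractions, with a 95% margin of 1.96 × √[p_old(1 − p_old)/n_old + p_new(1 − p_new)/n_new], where each n is the number of metaphases scored.

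I should fix my criteria now. For our purposes I want at least 70% euploidy and an interval that excludes a 20-point drop. An ambiguous answer means scoring more cells. A failure means staying with the current brand and discarding the exposed cultures.

Supplier and lot go on every karyotype record. Autumn clone numbers will come from the fresh rate, and we will karyotype again before injecting.

Mass spectrometry might show extra compounds, but impurities are an unproven explanation and a spectrum cannot clear the product. The evidence behind this concern is slim, and this brand may be fine. My own slides will have to settle that.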